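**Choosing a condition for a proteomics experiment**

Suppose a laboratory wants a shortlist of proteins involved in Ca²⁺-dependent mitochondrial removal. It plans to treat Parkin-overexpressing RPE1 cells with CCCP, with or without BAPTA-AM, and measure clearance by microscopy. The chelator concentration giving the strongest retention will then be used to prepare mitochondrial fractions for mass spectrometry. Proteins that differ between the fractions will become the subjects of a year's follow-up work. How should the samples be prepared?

Prepare them with 5 µM BAPTA-AM, even though 10 µM gives stronger retention. In these cells the higher dose markedly reduces general autophagic flux. That loss probably contributes to the retention, although its share is not established. A shortlist made at 10 µM could therefore be filled with proteins that accumulate whenever autophagy slows, and mass spectrometry would not distinguish them from the intended candidates.

At 5 µM, clearance is inhibited more weakly and flux is not detectably altered. For the accompanying microscopy, give CCCP and chelator for 3 h and score after another 21 h in fresh medium.

The resulting proteins should be described as sensitive to BAPTA-AM, since the lower dose may still act through something other than chelation. To connect them to Ca²⁺, add samples in which all three IP3 receptors are silenced together. This reduces clearance by microscopy, whereas silencing one receptor does not. Check flux in the knockdown by blotting lipidated LC3 with and without 200 nM bafilomycin A1.

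Give follow-up priority to candidates shared by the 5 µM treatment and a knockdown that preserves flux.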